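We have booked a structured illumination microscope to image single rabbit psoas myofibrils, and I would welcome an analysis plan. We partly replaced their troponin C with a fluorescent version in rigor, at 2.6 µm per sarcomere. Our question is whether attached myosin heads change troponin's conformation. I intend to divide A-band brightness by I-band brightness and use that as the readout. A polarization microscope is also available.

Expect a brighter I-band even without a conformational difference. During rigor exchange, troponin C tends to enter sites outside overlap, probably because that lattice is less crowded. Sharper optics cannot remove a labeling bias.

Place the overlap zone about 0.2–0.8 µm from the M-line. Fit separate overlap and I-band densities, blurred by your measured point spread function. Findings vary among labs, so test this against a single density.

For conformation, compare the intensity-normalized order parameter P2 between zones on the polarization microscope. First confirm that relaxed myofibrils give flat P2 despite uneven brightness.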